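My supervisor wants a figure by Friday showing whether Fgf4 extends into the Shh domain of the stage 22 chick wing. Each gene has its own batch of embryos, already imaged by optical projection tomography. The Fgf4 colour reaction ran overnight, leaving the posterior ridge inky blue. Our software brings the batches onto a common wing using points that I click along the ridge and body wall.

Most people would warp every wing and trust the median overlay. But each inky ridge masks its own autofluorescence, so every warp lacks the same landmarks and the median preserves the mistake. Far from lifting away and leaving a space, Fgf4 will probably sink into the Shh mesenchyme. On Friday's figure I'll mark that intersection as a likely mapping error. Then I'll redo Fgf4 with fluorescent tyramide to keep the ridge visible. I can hope for less overlap, but assigning layers will still take both labels in one sectioned wing.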